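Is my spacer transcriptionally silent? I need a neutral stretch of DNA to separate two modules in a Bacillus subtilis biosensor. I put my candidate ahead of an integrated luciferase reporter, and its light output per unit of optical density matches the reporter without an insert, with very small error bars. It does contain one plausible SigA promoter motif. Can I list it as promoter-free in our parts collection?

Not yet, because that match leaves weak activity unresolved. Your spacer could reduce background, perhaps by interrupting read-through, while its own promoter replaces the lost light. Small error bars cannot distinguish that from silence.

SigA recognizes a sigma-70-type −10 element, so change the candidate's −11 adenine to thymine, keeping everything else identical. Measure both spacers side by side and subtract the mutant's mean from the original's. If the mutation reproducibly dims the signal, your spacer is active despite matching the insert-free reporter. Otherwise, report no activity detected from that element under your conditions.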